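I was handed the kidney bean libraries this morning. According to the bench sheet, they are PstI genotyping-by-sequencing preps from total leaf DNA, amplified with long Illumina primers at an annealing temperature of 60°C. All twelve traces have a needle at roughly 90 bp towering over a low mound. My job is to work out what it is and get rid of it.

I need to keep mitochondrial DNA from amplifying. In bean, it is this needle's likeliest source, so chasing primer dimer would probably miss the cause.

I'll release organelle DNA from ground leaf with buffered 0.5% Triton X-100, collect nuclei at 200 g for 10 minutes and extract those. Then I'll cycle about 24 times between 95°C and 72°C, holding each for 20 seconds, so partially matched primers should let go.

That mechanism is unproven, so I'll compare traces before size selection and run water and lambda controls. A needle in either sends me back to the reagents.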